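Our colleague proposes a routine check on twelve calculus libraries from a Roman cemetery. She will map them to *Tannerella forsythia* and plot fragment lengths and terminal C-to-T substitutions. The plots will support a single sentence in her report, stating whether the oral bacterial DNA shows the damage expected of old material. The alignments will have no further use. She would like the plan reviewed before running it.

The plan suits its purpose. This reference does attract reads from other Tannerella species, including *Candidatus* T. abscondita, which occurs in human calculus on several continents. That matters when someone names the species, places a strain on a tree, or treats an uncovered gene as evidence of evolution. Such claims need assembly, clustering by genome identity and competitive mapping first, because an old relative carries damage just as old *T. forsythia* does.

Her sentence concerns only the damage in oral bacterial DNA. A read from another Tannerella is still a read from a mouth bacterium, and it serves that statement equally well. Sequence differences from the reference can raise the background of mismatches along a read, but they do not produce the characteristic rise in C-to-T changes at its ends. Sorting the reads into species would leave her conclusion unchanged.

She should run the mapping as proposed, look for short fragments and the terminal rise, and report the result as damage in oral bacterial DNA.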